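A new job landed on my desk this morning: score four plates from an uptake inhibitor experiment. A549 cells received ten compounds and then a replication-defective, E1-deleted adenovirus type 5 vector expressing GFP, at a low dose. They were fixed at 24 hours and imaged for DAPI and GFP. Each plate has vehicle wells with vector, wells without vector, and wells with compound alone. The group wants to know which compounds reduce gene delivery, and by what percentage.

Can I trust a dark cell to be negative? That assumption fails when a virus fuses and kills its hosts, because dying syncytia can lose GFP while still attached and have to be found from their clustered nuclei. Here, though, the vector is E1-deleted, and A549 cells don't supply E1. It doesn't fuse cells, and at a low dose it won't be lysing them within a day. The ordinary percentage of GFP-positive cells is the right score, so I'll use it.

1. I'll correct uneven illumination, drop out-of-focus fields and segment nuclei from DAPI, checking the outlines in a few wells per plate.
2. I'll expand each nucleus by a few pixels and measure mean background-subtracted GFP in that region.
3. I'll set each plate's threshold from its no-vector wells, at about the 99.5th percentile of cell intensity, and apply it unchanged across that plate.
4. For every well, I'll pool the fields and divide positive cells by total nuclei. The well is my unit for summarising the data.
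5. I'll calculate percent inhibition as 100 × (vehicle − treated) / (vehicle − no-vector), with control means from the same plate.
6. I'll express nuclear counts relative to vehicle. If a compound reduces both GFP and cell number, I'll look at its compound-only wells for toxicity before calling it a hit. Those wells will also reveal any compound that glows green by itself.

The group will get a table of percent positive, percent inhibition and relative cell number, with the spread between replicate wells and a few representative images. The convincing compounds will be those that lower the green fraction while leaving the monolayer intact. I'll describe the effect as reduced transduction, since GFP depends on expression as well as entry, and these images alone can't tell me which step was blocked.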